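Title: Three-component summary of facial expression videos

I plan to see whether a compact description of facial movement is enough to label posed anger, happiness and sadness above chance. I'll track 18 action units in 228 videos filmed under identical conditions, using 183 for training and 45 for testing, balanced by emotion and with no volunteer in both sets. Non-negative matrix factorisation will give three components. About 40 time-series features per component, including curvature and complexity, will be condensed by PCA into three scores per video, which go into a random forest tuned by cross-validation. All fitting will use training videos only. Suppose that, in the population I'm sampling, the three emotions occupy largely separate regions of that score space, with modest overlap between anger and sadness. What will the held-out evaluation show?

Non-negative matrix factorisation describes the 18 action units as additive mixtures of three movement patterns, each with an activation that varies through the video. The time-series features summarise those activations, giving about 120 numbers per video, and PCA reduces them to three scores. The random forest then divides that three-dimensional space into regions and assigns an emotion to each. Its success on new videos depends on whether the emotions fall in different regions and whether there are enough examples to locate the boundaries.

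Neither reduction step uses the emotion labels, so in principle the compression could discard the information needed for classification. Here, however, the separation you suppose is in the final score space, so that information has survived. About 61 training videos per emotion are ample for finding largely separate regions in three dimensions. Because all fitting uses training data and no volunteer appears in both sets, the test will fairly estimate performance on new people filmed in the same way.

The held-out evaluation should therefore show accuracy well above the chance level of one third. The exact figure depends on the overlap, but roughly 80–90%, or about 36–41 of the 45 videos, is a reasonable estimate. Happiness should be identified almost every time, and most errors in the confusion matrix should be exchanges between anger and sadness.

With 45 test videos, the accuracy will have a 95% uncertainty of roughly ten percentage points either way, and each error will shift an emotion's recall by about seven points. That limits precision but leaves the conclusion secure, since only 21 correct answers are needed to beat chance in a one-sided binomial test at the 5% level. The compact description will be enough to label these posed expressions well above chance.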